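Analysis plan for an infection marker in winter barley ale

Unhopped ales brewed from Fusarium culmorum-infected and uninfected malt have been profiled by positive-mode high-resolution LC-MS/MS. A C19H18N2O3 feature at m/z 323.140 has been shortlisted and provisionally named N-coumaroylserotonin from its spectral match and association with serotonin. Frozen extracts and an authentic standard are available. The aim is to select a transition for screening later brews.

A hasty assignment would put an oxygen on the wrong half of the molecule. Despite the spectral resemblance and serotonin association, this feature in such beer gives cinnamoyl (131.050) instead of coumaroyl (147.044), so the amine carries the extra oxygen.

Because evidence across malts is limited, we will first read the ale's own acyl ion and spike in the standard. Given 131.050 and separate peaks, we will optimize 323.1 → 131.05 on extract and report relative responses for a putative oxygenated cinnamoyl-serotonin derivative.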